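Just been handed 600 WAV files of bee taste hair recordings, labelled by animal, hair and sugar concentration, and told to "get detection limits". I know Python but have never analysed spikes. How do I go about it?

Count spikes in a fixed window after each contact, then find the lowest concentration that reliably beats the blank. First ask which species and hairs were used, how the hairs were numbered, which files are solvent blanks, whether gain was constant, and whether "detection limit" means per hair or across bees.

Assuming these are ordinary tip recordings, scipy, pandas and matplotlib will do most of it.

- Plot about 20 files across the concentrations, loading them with scipy.io.wavfile. Expect a large artefact when the electrode touches the hair, then spikes a few milliseconds wide whose rate declines.
- Mark contact as time zero, and flag clipping or lost contact. Keep good but silent recordings as zeros.
- Bandpass at about 100 to 3,000 Hz with butter and sosfiltfilt, cutting off the artefact first so it doesn't ring.
- Estimate noise as median(abs(x))/0.6745 during contact. Run find_peaks on the dominant polarity, starting at five times that noise with 2 ms minimum spacing.
- Count from 0.1 to 1.1 seconds, or a similar window that fits every file.
- Overlay detections on 30 traces and check them with concentrations hidden, then freeze the settings and run all 600.

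Each hair contains several neurons, but start with total counts, since spike height changes with firing rate and can mislead automatic sorting. If blanks fire briskly or you see two distinct spike sizes, go through examples with whoever recorded them, as a water cell may need separating.

If these are A-type hairs on the galea of Bombus terrestris, use only hairs 1 to 3 from the tip, checking that their blanks are the quietest. Hairs 4 to 6 tend to fire more to water, with spikes you can't sort from the main sugar neuron's. Solutes suppress that firing, so subtracting the blank can underestimate the sugar response.

Plot counts against log concentration for each retained hair, subtract its blank, and average within each bee, because animals are your replicates. Report the lowest concentration whose 95% confidence interval lies above zero, with higher concentrations agreeing. For an interpolated limit, fit a Hill curve and find where it exceeds the blank by three blank standard deviations, bootstrapping whole bees for the interval.

Without blanks, you can only compare against the weakest solution. If that already evokes a clear sugar response, report the limit as at or below it.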